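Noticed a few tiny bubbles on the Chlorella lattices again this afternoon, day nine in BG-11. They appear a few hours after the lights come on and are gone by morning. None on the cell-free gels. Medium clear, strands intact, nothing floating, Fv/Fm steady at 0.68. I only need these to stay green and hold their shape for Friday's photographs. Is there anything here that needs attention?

Nothing here needs attention. The bubbles are almost certainly oxygen: in the light, the Chlorella make it faster than it can diffuse away, and overnight it dissolves or is respired. Their absence from the cell-free gels fits that, and a steady Fv/Fm of 0.68 with clear medium and intact strands describes a healthy culture.

Keep the light, temperature and medium changes as they are until Friday. There is no need to push for extra colour.

For bubble-free photographs, take them within the first hour or so after the lights come on. If you have to shoot later, tap the dish gently or pipette a little BG-11 over the lattices to dislodge the surface bubbles. Use medium at culture temperature, since cold liquid releases gas as it warms, and avoid rinsing in PBS if the gels are calcium alginate, because it softens them.

Keeping the lattices just submerged cuts glare from the strands, and a white background with diffuse light shows the green well. You might also take one afternoon shot with the bubbles left on, as it shows the photosynthesis nicely.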